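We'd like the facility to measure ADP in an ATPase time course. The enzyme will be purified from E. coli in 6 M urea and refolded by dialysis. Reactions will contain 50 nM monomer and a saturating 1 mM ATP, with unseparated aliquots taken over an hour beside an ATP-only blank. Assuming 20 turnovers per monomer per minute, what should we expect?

Since you'll be calling all the ADP above the blank product, we considered whether anything else could swell that total. Protein can emerge from urea and dialysis still carrying ATP and ADP, apparently from its host. A protein-free blank overlooks this, which matters when the signal is a small fraction of a nucleotide per monomer.

Your signal should reach 1,200 per monomer. Even if every monomer arrived holding an ADP, it would contribute only 0.05 µM, less than a thousandth of the final product, and a fixed starting amount would not change the slope.

Expect ADP to rise about 1 µM per minute above the blank, reaching roughly 60 µM if the rate holds. Send the samples as planned. We'll subtract the blank's slope and divide by monomer concentration.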